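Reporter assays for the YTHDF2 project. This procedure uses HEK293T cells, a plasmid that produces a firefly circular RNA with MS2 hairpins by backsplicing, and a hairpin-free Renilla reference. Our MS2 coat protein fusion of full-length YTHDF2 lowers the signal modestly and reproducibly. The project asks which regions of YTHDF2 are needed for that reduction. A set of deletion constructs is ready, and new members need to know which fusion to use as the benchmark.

Use full-length YTHDF2. When the aim is maximal silencing, choosing a known circle-decay factor overlooks stronger repressors such as CNOT7 and DCP1A. Here YTHDF2 itself is the subject, so there is no effector to choose.

1. Run the deletions beside full-length YTHDF2 and a neutral fusion, because these define full activity and none.
2. Divide each firefly/Renilla ratio by the neutral ratio to get remaining output.
3. Replicate independently, because the window is small.
4. Check fusion levels by western blot, because poor expression mimics lost function.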